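**Choosing an Aβ immunoassay for Arctic knock-in mice**

The Arctic mutation lies within the 4G8 epitope and spares that of 6E10, so 6E10 looks like the better antibody for measuring Arctic Aβ. Yet the MSD V-PLEX 4G8 kit is more sensitive than the 6E10 kit in brain from four-month-old homozygous App SAA mice, which carry humanized Aβ and the Swedish, Arctic and Austrian mutations. This ranking is less certain than a quantified comparison, and neither the size nor the cause of the advantage is established.

Use the 4G8 kit for this material. It detects Aβ40 and Aβ42 in soluble and insoluble brain fractions, cerebrospinal fluid (CSF) and plasma at two and four months. It also detects mouse Aβ in wild-type controls.

For an extraction that works, homogenize brain in Tris-buffered saline (TBS) with protease inhibitors and spin at 100,000 g for one hour at 4°C. Keep the supernatant, then homogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0, incubate for three hours at room temperature and clear at 20,800 g for 20 minutes at 4°C. Assay the TBS supernatant undiluted. Use Diluent 35 to dilute guanidine extract 1:20, plasma 1:4 and CSF 1:26.

With this kit, young homozygotes give lower Aβ40 readings and higher Aβ42/Aβ40 ratios than wild-type mice in all these sample types. At four months, Aβ42 readings are higher in the insoluble fraction and unchanged elsewhere. Weaker 4G8 binding to knock-in Aβ is a possible but unproven explanation for the lower Aβ40 readings, as is a real decrease caused by the Austrian mutation. Report the ratio alongside concentrations, since any detection factor shared by both peptides cancels.

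Before comparing absolute concentrations between genotypes, spike pooled extract with equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42, and compare recovery. If it differs, first try calibrating each genotype with its matching peptides.

Don't assume that 4G8's advantage holds in heterozygotes, CSF, plasma, other Arctic lines, or with other extractions or platforms. The same applies to other ages, including before plaques appear at about four months. The ranking also says nothing about staining or blotting, and 6E10 works for detecting knock-in APP and its C-terminal fragments on Western blots.

A mutation within an epitope does not tell you which kit will detect more. For Aβ in young homozygous App SAA brain, and as the starting point in similar Arctic material, choose the 4G8 kit.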